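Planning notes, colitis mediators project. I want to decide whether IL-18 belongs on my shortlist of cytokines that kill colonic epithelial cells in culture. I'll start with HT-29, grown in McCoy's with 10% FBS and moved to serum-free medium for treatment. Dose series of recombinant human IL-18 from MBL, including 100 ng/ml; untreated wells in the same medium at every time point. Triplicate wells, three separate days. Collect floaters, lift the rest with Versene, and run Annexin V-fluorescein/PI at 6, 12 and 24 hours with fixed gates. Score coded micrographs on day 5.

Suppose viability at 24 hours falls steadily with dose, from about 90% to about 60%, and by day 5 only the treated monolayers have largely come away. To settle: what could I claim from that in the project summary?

If this result proved misleading, the place to look would be the vial, since untreated wells lack everything in it and a contaminant would rise with dose just as IL-18 does. The obvious candidate in a bacterially expressed protein is endotoxin. At a typical specification of under 1 EU per microgram, 100 ng/ml would bring in roughly 0.01 ng/ml or less. HT-29 respond weakly to LPS, especially without serum to supply LBP and soluble CD14, and even far higher doses generally elicit chemokines rather than death. Carrier and buffer are also heavily diluted. Unless your lot's datasheet shows something unusual, contamination is an unlikely explanation.

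Serum withdrawal and Versene lifting can both injure cells, but your controls share them, and 90% viability shows that the background is modest. Collecting floaters avoids losing the dead cells, and the day 5 detachment supports the result without any lifting. Starvation could still sensitise the cells, so name that condition.

IL-18 would belong on your shortlist. You could write: "Recombinant human IL-18 caused dose-dependent death of HT-29 cells in serum-free culture, reducing viability from about 90% to 60% at 24 hours, with extensive monolayer loss by day 5." Receptor dependence, the death pathway and effects on normal colonocytes would be follow-up questions.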